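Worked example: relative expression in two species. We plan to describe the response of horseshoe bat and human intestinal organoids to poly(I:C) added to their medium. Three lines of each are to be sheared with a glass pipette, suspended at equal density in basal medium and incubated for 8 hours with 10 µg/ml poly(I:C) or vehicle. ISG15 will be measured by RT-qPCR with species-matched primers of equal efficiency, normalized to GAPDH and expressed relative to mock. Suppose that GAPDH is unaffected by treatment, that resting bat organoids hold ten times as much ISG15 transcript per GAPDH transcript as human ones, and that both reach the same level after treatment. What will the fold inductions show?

Fold induction divides each treated value by that line's own mock value, so it depends on the starting level as much as on the final one. Set resting human ISG15 at 1 and bat at 10. If both reach 200, for illustration, human organoids show 200-fold induction and bat organoids 20-fold.

Could unequal poly(I:C) uptake alter this? It could influence the level reached, but that level is given as equal, so the ratio is already fixed by the baselines.

The bat fold induction will therefore be one tenth of the human value, despite identical final expression. Report mock and treated ISG15/GAPDH alongside the folds, so that readers can see the higher resting level responsible.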